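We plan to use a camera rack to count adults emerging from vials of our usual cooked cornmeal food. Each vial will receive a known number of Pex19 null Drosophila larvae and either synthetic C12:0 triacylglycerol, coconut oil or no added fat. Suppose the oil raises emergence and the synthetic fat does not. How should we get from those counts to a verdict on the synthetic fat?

For each vial, survival is S = adults / starting larvae. The obvious estimate of benefit is D = mean S(fat) − mean S(no fat).

But both diets contain the food's preservative. Write D(with) = B + I, where B is the fat's benefit without preservative and I is any change the preservative makes to that benefit. Subtracting the control leaves I in place, so a zero could mean either inactivity or cancellation.

Cancellation does occur in these mutants on apple juice agar, where nipagin hides rescue by synthetic C12:0 and C14:0 triacylglycerols. Coconut oil works regardless, so its success cannot show that I is zero. That cooked food behaves similarly is the assumed step, and it needs checking.

Removing the preservative gives D(without) = B, and therefore I = D(with) − D(without).

To measure both terms, rear all three diets with and without preservative in one batch, using vials as replicates. Give healthy larvae the same diets to expose harm, use fresh food and record microbial growth.

Rescue confined to preservative-free food indicates masking, while continued failure points you to purity, dose and uptake. Base the verdict on both differences.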